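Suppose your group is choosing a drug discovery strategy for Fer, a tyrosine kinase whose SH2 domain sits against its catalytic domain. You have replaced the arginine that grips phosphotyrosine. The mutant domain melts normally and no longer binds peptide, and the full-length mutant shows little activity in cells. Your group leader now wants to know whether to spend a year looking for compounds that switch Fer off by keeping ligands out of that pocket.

Low activity in such a mutant can arise in two ways: the ligand is missing, or the substitution has disturbed the surface that activates the kinase. A pocket blocker might reproduce only the first, and melting curves cannot distinguish them. So before committing, record ¹H-¹⁵N HSQC spectra of both SH2 domains, wild-type and mutant, under identical conditions without peptide. Mark the shifted or missing peaks on an active-state model. Changes limited to the pocket support your strategy. If they reach the kinase contact, first test whether ligand actually stimulates purified wild-type Fer.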